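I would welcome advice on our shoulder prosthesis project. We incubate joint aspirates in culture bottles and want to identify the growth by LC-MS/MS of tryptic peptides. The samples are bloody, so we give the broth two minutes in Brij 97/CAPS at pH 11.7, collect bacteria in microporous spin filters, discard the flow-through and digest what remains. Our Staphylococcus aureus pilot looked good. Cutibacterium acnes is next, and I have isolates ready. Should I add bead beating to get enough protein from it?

First find out whether C. acnes is still on your filter. This buffer exposure followed by filtration can prevent its identification, reportedly because the cells lyse and their contents pass through. Beating the retained material would then achieve nothing. Your S. aureus pilot cannot settle the matter, because two thick-walled species can differ in tolerance.

The observation comes from limited MALDI-TOF work, the mechanism is unconfirmed and results elsewhere are mixed. However, any such loss occurs before the instrument, so test it in your workflow.

1. Digest untreated C. acnes colonies and confirm that your search identifies them. This excludes extraction and database problems.
2. Split a blood-free suspension into equal 1 mL portions. Give one 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, and the other 0.5 mL of saline. This comparison matters most, so prepare replicate pairs for counting and digestion.
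3. Pipette each twenty times, hold for two minutes at room temperature, spin through your filters and wash three times.
4. Count retained cells under the microscope. Plate counts would mislead you, because dead but intact cells still supply protein. Calculate relative recovery as cells retained after buffer divided by cells retained after saline.
5. Digest the matching portions and compare identifications. Recovery near one with good identification supports keeping the buffer. If only the buffer portion fails, replace that treatment, and do not prolong it. Milder lysis and detergent-free differential centrifugation are candidates, but both need validation.
6. Confirm your chosen preparation in seeded bottles containing blood and joint fluid, with Escherichia coli as a positive control. Repeat for every species the project must detect.

Meanwhile, identify C. acnes from anaerobic subculture of untreated broth. Keep subculturing afterwards and track agreement for each species, since good staphylococcal results could mask the loss of a major shoulder pathogen.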